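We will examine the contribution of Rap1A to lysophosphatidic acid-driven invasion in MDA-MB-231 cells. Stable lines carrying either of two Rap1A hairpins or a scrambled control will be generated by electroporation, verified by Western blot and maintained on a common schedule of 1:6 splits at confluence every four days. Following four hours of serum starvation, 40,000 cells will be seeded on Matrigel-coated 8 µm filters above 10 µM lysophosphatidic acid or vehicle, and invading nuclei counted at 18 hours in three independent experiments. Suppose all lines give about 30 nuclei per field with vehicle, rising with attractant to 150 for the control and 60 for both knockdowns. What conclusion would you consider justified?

Your count reflects how many viable cells are on the filter as well as how readily they invade, so I would first ask whether the knockdowns simply grow or survive less well. To explain 60 nuclei against 150, they would need to fall 2.5-fold behind within 18 hours. Yet all lines reach confluence on the same 1:6, four-day schedule, implying similar doubling times of roughly 37 hours. Even complete arrest would cost only about 1.4-fold over the assay. The equal vehicle counts also argue against poorer seeding, attachment or tolerance of starvation, and a selective growth response to lysophosphatidic acid is unlikely to fill that gap so quickly.

The lines also differ in hairpin sequence and selection history. However, two separate hairpins with verified knockdown and the same phenotype make an off-target effect or a peculiarity of one line unlikely. Rescue with hairpin-resistant Rap1A would strengthen that case further.

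You would be justified in concluding that Rap1A is needed for most of the lysophosphatidic acid-stimulated invasion in this assay, with no detectable effect on basal invasion. Stimulation falls from fivefold to twofold, and the increase over vehicle falls from 120 to 30 nuclei per field, a reduction of about 75%. The remainder could reflect residual Rap1A or another pathway, such as Rap1B. The experiment does not identify whether Rap1A acts through gradient sensing, stimulated motility, adhesion or matrix degradation.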